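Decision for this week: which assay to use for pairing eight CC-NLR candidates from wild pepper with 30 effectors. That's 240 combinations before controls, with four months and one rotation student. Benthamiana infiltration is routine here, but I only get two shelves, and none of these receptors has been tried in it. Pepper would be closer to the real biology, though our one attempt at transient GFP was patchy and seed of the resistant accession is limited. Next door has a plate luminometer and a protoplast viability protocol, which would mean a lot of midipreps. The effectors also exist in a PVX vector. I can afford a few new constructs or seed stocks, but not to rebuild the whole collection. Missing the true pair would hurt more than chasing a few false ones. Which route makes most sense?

I'd screen by agroinfiltration in benthamiana and save the pepper seed for confirming hits. At six spots per leaf and two leaves per plant, 240 combinations in triplicate take 60 plants, or about 90 with controls, so three or four weekly batches should fit your shelves.

1. Spend two weeks testing each receptor and effector alone, and blot any tagged proteins. Start at OD600 0.3 per strain, lowering it for anything that kills by itself. A receptor that still kills may be activating benthamiana's own NRC helpers, so try it in nrc2/3/4 knockout plants. If it's quiet there, screen it in that line, adding a pepper NRC (try NRC2 first) that supports a known pair and gives no death with the receptor alone.
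2. Spend most of your cloning budget on an MHD mutant of each receptor. Death shows that it can signal in benthamiana, while silence flags a possible false negative.
3. Screen pairs individually, since pooling dilutes weak responses. Include p19 at 0.1 and a known positive pair, score from days two to seven, and retest even faint reactions.
4. Confirm hits by delivering the effector to resistant and susceptible pepper, using PVX if the empty virus infects both without necrosis.

A receptor that stays silent may need a pepper partner, so try adding a neighbouring NLR or pepper NRC helper. If nothing emerges by week eight, screen the 30 PVX clones on resistant pepper to identify the effector first. Protoplasts only justify the midipreps for a shortlist that needs pepper cells.

Request the knockout seed now, and sow this week and every week after, because plant supply will set your pace.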